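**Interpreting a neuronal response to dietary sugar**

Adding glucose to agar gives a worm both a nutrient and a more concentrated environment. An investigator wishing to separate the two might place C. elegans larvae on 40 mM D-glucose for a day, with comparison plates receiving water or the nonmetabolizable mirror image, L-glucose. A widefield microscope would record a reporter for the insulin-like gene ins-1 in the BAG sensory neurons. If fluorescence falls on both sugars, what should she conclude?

She cannot conclude that the fall is osmotic. Both glucoses lower this C. elegans reporter under these conditions, but equimolar sorbitol, a sugar alcohol, does not. A compound can be useless as fuel and still be biologically active, and only the sorbitol comparison reveals that here.

The experiment therefore requires four simultaneous treatments. Each 10 mL plate receives 400 µL of water or of a 1 M solution of D-glucose, L-glucose or sorbitol. After drying for 24 hours, plates are seeded with E. coli OP50 and kept for two nights at room temperature. Mid-fourth-stage larvae then feed on them for 24 hours at 20°C.

Each glucose is compared directly with water and with sorbitol by means of confidence intervals. A nonsignificant sorbitol effect is insufficient, since imprecise data also produce one. Similar responses to all three solutes would point toward osmolarity and call for confirmation with an unrelated compound. When L-glucose differs from both water and sorbitol, report it as an active treatment and measure the nonosmotic effect of D-glucose against sorbitol.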